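Staining brain immune cells for tau protein is meant to show which antibodies help them take it up. Yet under continuous exposure, antibodies that promote clearance can leave cells dimmer, probably because they also hasten digestion. Brightness records the balance of two processes, and cannot give the speed of either.

**Worked case**

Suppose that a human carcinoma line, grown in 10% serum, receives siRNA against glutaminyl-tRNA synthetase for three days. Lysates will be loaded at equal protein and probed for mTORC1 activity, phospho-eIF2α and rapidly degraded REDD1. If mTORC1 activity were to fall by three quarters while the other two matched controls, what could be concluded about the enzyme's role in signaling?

The tempting argument again reads one process from a balance of two, and fails if the second changes. REDD1 corresponds to tau, its synthesis to uptake, and its breakdown to digestion. Here the error would run the other way: slower breakdown would conceal lost production, making a consequence of poor translation look like a separate function. That mechanism is unproven, and phospho-eIF2α offers no safeguard, since translation can fall without it rising.

What is known is that both markers can stay normal while this depletion removes roughly 70% of synthesis. The result would therefore leave the enzyme's role open. Measure two-hour [³⁵S]methionine/cysteine incorporation on day three for each knockdown, relative to non-targeting siRNA. If it is reduced, impose a matching deficit with cycloheximide for three days, renewing drug and medium daily, and repeat with lactimidomycin. If these reproduce the signaling loss, reduced translation could explain it.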